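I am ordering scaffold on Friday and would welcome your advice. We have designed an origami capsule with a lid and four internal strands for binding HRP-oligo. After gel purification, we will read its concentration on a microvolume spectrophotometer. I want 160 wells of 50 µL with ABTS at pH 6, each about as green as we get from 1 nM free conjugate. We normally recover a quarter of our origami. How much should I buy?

Buy pilot material first if you can, because a DNA reading will not predict the colour. Highly loaded closed cages can reach nine or ten times free HRP's turnover with ABTS at pH 7.5. However, open tubes at pH 5, with four capture strands and unknown occupancy, can be about five times weaker per origami with oPD, and more so with TMB. Labs differ and the reason is untested, so your lid guarantees nothing.

1. Test independent loadings across 0.1–40 nM in your pH 6 ABTS mixture, against 1 nM conjugate containing empty, non-binding capsules.

2. Load and purify capsules lacking capture strands to check for stray enzyme.

3. From blank-corrected initial rates, find r, the rate per mole of capsule divided by the rate per mole of conjugate. Use 1/r nM and verify the colour at your reading time.

4. Your wells require 8/r pmol. Add pilots and repeats, then multiply by four for recovery.

If Friday is your only chance, r = 0.2 would mean 160 pmol before extras, but that downside is a guess for your conditions.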